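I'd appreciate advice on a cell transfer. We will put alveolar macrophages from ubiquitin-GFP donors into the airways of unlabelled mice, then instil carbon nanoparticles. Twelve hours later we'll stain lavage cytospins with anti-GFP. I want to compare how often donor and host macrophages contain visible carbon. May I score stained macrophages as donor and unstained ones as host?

Your signal arises from a ubiquitin promoter that drives GFP continuously in donor cells, while host cells have no GFP gene. Blank staining after carbon becomes a trap when an inducible NF-κB reporter is used to decide which cells responded. Here GFP records only where a cell came from, so your scoring is sound.

Identify macrophages on coded slides, assign each as donor or host by its stain, and look for carbon in brightfield. Then compare the two carbon-containing fractions within each recipient.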